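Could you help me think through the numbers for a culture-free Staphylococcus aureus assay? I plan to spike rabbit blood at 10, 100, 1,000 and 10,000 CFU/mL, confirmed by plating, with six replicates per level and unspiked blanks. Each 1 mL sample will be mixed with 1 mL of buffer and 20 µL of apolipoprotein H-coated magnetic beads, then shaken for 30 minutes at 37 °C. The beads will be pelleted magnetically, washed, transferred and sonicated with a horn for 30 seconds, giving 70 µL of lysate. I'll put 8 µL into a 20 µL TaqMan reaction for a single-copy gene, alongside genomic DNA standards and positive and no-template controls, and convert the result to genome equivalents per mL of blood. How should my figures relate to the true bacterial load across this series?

I'll start with what reaches the tube. Using 8 of 70 µL samples about 11% of the lysate, so copies per reaction must be multiplied by 8.75 to give genome equivalents per mL. With perfect recovery and one genome per CFU, the four levels would supply about 1.1, 11, 114 and 1,140 copies. At the lowest level, sampling alone would leave about a third of reactions empty.

Next I ask how close recovery will be to perfect. The beads must capture bacteria amid blood cells and plasma proteins, retain them through washing and transfer, and then release their DNA. S. aureus has a tough wall, so 30 seconds of sonication may leave some cells intact, and residual blood may inhibit amplification. Purified standards bypass all of this and can look excellent despite large losses. If capture and lysis were each 50% efficient, purely as an illustration, you would recover a quarter of the genomes, and about three quarters of the lowest-level reactions would be negative.

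Working the other way, one staphylococcal CFU can be a cluster, and dead cells and replicating chromosomes add copies. That could offset the losses severalfold, so agreement with plating would not prove complete recovery.

I expect your figures to rise roughly in proportion to load at 1,000 and 10,000 CFU/mL but to underestimate the genomes present, by a factor that has to be measured. At 100 CFU/mL they should be noisy, with possible misses, and at 10 CFU/mL detection will be sporadic and not quantitative. I would calibrate against the plated blood spikes carried through the whole procedure, compare them with the same inoculum thoroughly lysed directly to estimate recovery, and report the lowest level as a fraction detected.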